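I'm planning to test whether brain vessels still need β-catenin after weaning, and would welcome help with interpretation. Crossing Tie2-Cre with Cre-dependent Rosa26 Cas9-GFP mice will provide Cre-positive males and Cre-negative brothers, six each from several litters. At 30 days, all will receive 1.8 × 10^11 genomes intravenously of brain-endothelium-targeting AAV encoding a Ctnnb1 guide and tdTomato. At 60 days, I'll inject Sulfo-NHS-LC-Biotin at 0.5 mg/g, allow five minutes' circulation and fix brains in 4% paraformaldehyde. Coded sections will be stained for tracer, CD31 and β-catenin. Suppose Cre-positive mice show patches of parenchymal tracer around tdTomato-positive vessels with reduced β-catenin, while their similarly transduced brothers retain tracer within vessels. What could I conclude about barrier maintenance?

Let's start with timing. Tie2-Cre switches on Cas9 in the embryo, but the guide arrives only at day 30, so our vessels develop with Ctnnb1 intact. The brothers receive the same virus and tracer, so their tight vessels argue against leakage from either treatment.

Could blood cells be responsible, since Tie2-Cre also activates Cas9 there? They would need substantial editing by a capsid that favours brain endothelium, and would then have to cause leaks precisely where endothelial β-catenin is reduced. That is unlikely.

We should also ask about Cas9 itself, since only the Cre-positive mice express it and undergo cutting. Expression is generally well tolerated, and an off-target cut would have to disable another barrier gene efficiently. With the intended protein visibly reduced at the leaks, that is a much weaker explanation, and a second Ctnnb1 guide alongside a neutral guide would close the gap.

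Finally, β-catenin has two jobs: it drives Wnt-dependent transcription and links VE-cadherin to the cytoskeleton. Our knockout removes both, which limits what we can say about mechanism without weakening the evidence that the protein is needed.

So we could conclude that brain endothelium still needs β-catenin between days 30 and 60 to maintain the barrier against a small tracer in male mice. Patchiness is what we expect from mosaic editing, and some tdTomato-positive vessels should stay tight because they retain a working allele. We would not yet know whether proteins also leak, or whether tracer passes between cells or through them.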